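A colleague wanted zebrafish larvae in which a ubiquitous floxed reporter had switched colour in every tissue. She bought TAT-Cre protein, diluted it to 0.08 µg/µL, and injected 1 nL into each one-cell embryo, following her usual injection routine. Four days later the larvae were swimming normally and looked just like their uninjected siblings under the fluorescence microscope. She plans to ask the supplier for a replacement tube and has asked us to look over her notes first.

Her dose explains the outcome, so the tube may be perfectly good. She delivered 80 pg, an amount familiar from mRNA work but too small to give visible recombination with protein. The likely reason is that a message is translated many times, while injected enzyme is never replenished.

She should repeat the experiment with 1 ng per embryo. Concentration in µg/µL equals dose in ng divided by volume in nL, so her 1 nL injection needs 1 µg/µL. She should check the lot's mass concentration, dilute on ice that morning in ultrapure water, and inject into the cell. Roughly two thirds of carriers should be both healthy and fully converted. A cautious step to 0.5 ng would give mostly mosaics, whereas heavy losses are expected nearer 10 ng.

At four days, beside uninjected and mock-injected siblings, she should look for even new colour and no original colour. This guidance rests on one lot and one reporter, so comparing 0.5, 1, 2 and 5 ng would confirm the best dose for her material.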